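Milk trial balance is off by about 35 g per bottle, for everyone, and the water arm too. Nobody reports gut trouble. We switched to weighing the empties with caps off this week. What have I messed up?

Almost certainly you're weighing full bottles with caps on and empties with caps off, so each cap counts as drink consumed. That would overstate intake by the same amount in every arm.

1. Weigh a few clean, dry caps. If they are about 35 g, which is plausible for a sports bottle or shaker lid, you have your answer. Add the cap mass to each affected empty weight, or subtract it from calculated intake, then recalculate balance and retention.

2. If the caps weigh only a few grams, as disposable ones do, check whether the spreadsheet uses an old tare or whether a straw, sleeve or holder also came off. Fill a bottle with 500 g of water, empty it and run it through your usual procedure to see where the gap appears.

3. If that doesn't explain it, check that full and empty bottles go on the same scale, zeroed with the same tray, and test it with a known mass.

You shouldn't need to repeat any visits. Keep the raw weights, put the correction in its own column and apply it only to bottles weighed since the switch. From now on, weigh with caps on both times, which also captures drips left in the lid, and number each cap to match its bottle.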